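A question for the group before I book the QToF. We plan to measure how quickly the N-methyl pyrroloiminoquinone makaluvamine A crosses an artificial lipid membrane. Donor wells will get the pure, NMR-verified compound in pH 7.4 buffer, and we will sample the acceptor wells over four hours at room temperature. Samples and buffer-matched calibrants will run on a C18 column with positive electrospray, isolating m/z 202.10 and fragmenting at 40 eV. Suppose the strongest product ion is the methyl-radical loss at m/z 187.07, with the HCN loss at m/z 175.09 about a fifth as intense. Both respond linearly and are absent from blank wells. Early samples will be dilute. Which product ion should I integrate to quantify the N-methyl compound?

The donor wells contain one pure, verified compound, and the acceptor samples are essentially buffer. Both product ions are linear and absent from blanks, while m/z 187.07 is about five times stronger. With dilute early samples, that favours the methyl-radical loss.

If that choice gave a wrong permeation rate, the likeliest reason would be another species contributing to the same transition. Methyl loss is not structurally unique, and an isomeric makaluvamine could share both precursor and fragment. That would matter in a sponge extract. Here there is no evident source of an isomer, since an artificial membrane has no enzymes and methyl migration is implausible over four hours at room temperature and pH 7.4. Hydrolysis or demethylation would change the precursor mass.

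The radical nature of the fragment is no objection either. A conjugated ring system can stabilize the resulting radical cation, and at a fixed 40 eV its yield should be reproducible. The linear response supports that. Buffer salts or traces of lipid could suppress ionization, but this happens before fragmentation and would affect both products equally. The C18 separation and matched calibrants also limit that risk.

The HCN loss offers no clear gain in selectivity, since it is common among nitrogen heterocycles. Using it would sacrifice about four fifths of the signal just where the initial slope needs good precision, and the clean blanks give no reason to expect a compensating reduction in noise.

I would integrate m/z 187.07 in a narrow accurate-mass window and book the instrument. As the one check, I would keep m/z 175.09 as a qualifier, comparing its ratio with the calibrants wherever it is strong enough to measure. Its disappearance in the earliest samples would be expected and would not invalidate a quantifier peak within the calibrated range. I am very confident in this choice for such a simple system.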